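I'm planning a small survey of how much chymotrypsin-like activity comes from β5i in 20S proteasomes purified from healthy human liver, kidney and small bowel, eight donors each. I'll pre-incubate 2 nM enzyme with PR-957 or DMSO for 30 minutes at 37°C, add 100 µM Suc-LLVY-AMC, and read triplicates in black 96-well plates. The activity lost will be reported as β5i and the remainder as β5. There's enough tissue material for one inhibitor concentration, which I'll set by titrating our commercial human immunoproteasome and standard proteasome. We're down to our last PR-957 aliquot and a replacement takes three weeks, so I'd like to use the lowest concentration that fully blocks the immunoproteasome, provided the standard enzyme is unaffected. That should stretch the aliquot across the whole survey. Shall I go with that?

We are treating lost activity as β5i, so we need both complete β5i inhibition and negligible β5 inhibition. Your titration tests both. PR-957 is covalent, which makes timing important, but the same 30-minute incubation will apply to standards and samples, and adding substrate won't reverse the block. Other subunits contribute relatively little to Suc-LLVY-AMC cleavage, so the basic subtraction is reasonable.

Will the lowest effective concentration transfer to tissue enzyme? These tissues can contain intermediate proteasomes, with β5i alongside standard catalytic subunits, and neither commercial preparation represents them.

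Sharing a subunit doesn't guarantee sharing its sensitivity, because β5i has different partners in those particles. If they were more sensitive, the minimum dose would do no harm. If they were less sensitive, we would count some β5i as β5, and organs with different mixtures would carry different errors. Raising the dose within the range that spares β5 protects us in either case.

We couldn't predict which case applies from the subunit composition. It is an observed property of these enzymes that the β1–β2–β5i intermediate needs more PR-957 than immunoproteasome for full block, although the evidence is limited and a structural cause is only suspected.

We also gain little by economising. Twenty-four samples in triplicate make 72 inhibitor wells, or 7.2 ml at an assumed 100 µl each. Even at 1 µM that takes 7.2 nmol, whereas 10 µl of a typical 10 mM stock holds 100 nmol.

Let's confirm what the aliquot contains, titrate both standards from about 10 nM to 10 µM, and use the highest concentration that leaves standard proteasome unaffected for all 24 samples. Without a purified intermediate we can't show that its block is complete, so we'll report the lost activity as a lower bound on β5i and call the remainder inhibitor-resistant activity.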